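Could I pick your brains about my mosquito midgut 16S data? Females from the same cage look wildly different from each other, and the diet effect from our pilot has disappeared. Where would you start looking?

I'd start with bacterial load. Individual midguts often carry very few bacteria, so their profiles can be dominated by contaminants and chance amplification. Cage mates also differ a lot naturally, and load helps separate those explanations. Run 16S qPCR on the existing extracts and blanks, then colour your ordination by load, batch, cage and diet.

These are the causes I'd consider, in order:

1. There is too little template. The odd samples will sit near the blanks in load and give inconsistent repeat PCRs. Trace reagent contaminants enter reactions by chance, so they can make each gut look unique while missing your blanks. Screen with decontam, but in weak guts trust only taxa that recur in replicate PCRs and that the controls don't explain. Flag samples indistinguishable from blanks, and check whether low load itself tracks diet before excluding them.
2. The variation is real. Well-loaded guts dominated by Asaia, Elizabethkingia, Serratia or Pseudomonas, with matching repeat PCRs, point to patchy colonisation. That calls for more replication, and absolute abundance may show an effect that proportions hide.
3. The females were in different physiological states. Bacterial numbers rise sharply after a blood meal, so match age and time since feeding, and confirm that each female fed.
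4. The pilot measured a cage or batch effect. With one cage per diet, the two cannot be separated. If the pilot used pools, that would also have hidden individual variation. Reprocess both datasets together and rerun a few pilot extracts to check for a technical shift.
5. Other DNA is swamping the signal. Check for host reads and, if your species carries it, Wolbachia from ovary carryover. Remove those reads and see what depth remains.

For the next round, I'd split one larval cohort across at least three or four cages per diet and take 10 to 15 females from each, treating cage as the replicate. Surface-sterilise, include dissection buffer blanks and randomise extractions. If single guts remain too weak, use pools of five within each cage.

Swab the sugar feeders too, since they can seed a whole cage. If the effect stays absent with that design, the pilot probably overstated it.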